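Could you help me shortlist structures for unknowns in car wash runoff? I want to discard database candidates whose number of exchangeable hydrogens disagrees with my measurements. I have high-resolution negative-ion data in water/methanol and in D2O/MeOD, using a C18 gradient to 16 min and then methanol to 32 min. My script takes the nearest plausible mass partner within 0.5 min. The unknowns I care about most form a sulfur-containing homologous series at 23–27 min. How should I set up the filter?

Your priority series elutes well into the methanol hold and looks like long-tailed anionic surfactants. Such compounds can appear up to about 10 min earlier in deuterated eluents, sharpened and crowded near the gradient's end. Your script could miss them or pair them with background ions, and the resulting counts would eliminate correct structures.

Repair the pairing first. For every hold peak, search from 14 min to beyond its normal time, starting with 16–19 min. Some peaks will not move. Keep about ±0.4 min for gradient peaks.

Accept partners only when accurate mass, corresponding fragments and consistent homologue movement agree. If MS/MS is lacking, reacquire it with those wide windows. Exclude carbon-13 peaks, which sit 0.0029 Da below a single deuterium shift.

Then calculate n = 1 + Δm/1.00628, where Δm is the negative ion's mass gain, and retain candidates with n hydrogens on O, N or S. Treat unpaired features as undetermined.

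Support for the early shift comes mainly from anionic surfactants on one column type, so check yours with late standards in both eluents.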